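A food microbiologist would naturally assume that Listeria giving the PCR bands for serotype 1/2b belongs to that serotype. But strains of other serotypes can gain or lose marker genes and produce identical bands, so 1/2b is overcounted.

An immunologist might likewise take F4/80 staining to mean macrophages. In cold-exposed mouse brown fat, it includes dendritic cells, which probably contribute most of the apparent macrophage division. Each identifier covers more than its name promises.

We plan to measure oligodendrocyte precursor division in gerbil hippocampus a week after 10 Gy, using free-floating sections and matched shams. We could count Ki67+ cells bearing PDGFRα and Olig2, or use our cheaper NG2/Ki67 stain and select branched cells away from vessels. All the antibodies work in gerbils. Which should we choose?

The cheaper route takes a lone identifier into a new species and condition, where unexamined populations may enlarge the count.

| Identifier | Target | Extra members |
|---|---|---|
| PCR bands | 1/2b | Other serotypes |
| F4/80 | Macrophages | Dendritic cells |
| NG2 | Precursors | Possibly microglia |

Precursors could thus be credited with an immune response. In young adult rats, dividing microglia increase about eightfold at this dose and interval, and can show NG2 and branches without any lesion. In gerbils this remains a suspicion.

Choose PDGFRα with Olig2, which excludes microglia. If you must use NG2, add Iba1, measure the overlap in both groups, and accept only nonvascular NG2+/Iba1− cells as presumptive precursors.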